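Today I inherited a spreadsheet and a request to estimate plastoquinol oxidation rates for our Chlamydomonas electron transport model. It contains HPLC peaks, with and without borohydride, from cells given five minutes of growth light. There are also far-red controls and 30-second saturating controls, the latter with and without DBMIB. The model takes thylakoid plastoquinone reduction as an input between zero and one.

I cannot simply set the bright control to one. Even with DBMIB agreeing, it reduces only about half the total, and five minutes of growth light can reach two-thirds. Clipping would bias my rates. I'll first report F, the untreated plastoquinol peak over the borohydride-treated peak, then the uncapped index between controls, 100 × (F − F_ox)/(F_red − F_ox). Neither is the literal thylakoid fraction, so the model should predict whole-cell F and allow for storage exchange. Since exchange is only the likely explanation, I'll request a time course with total plastoquinone per cell.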